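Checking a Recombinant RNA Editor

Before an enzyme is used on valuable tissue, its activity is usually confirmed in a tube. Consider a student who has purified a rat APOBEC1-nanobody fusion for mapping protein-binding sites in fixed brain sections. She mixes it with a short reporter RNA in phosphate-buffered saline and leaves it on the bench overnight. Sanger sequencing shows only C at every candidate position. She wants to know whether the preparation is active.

Her test cannot tell, because salt and cooling each inhibit this purified enzyme. Either 75 mM NaCl or 25 °C can make editing undetectable by Sanger sequencing. She should incubate for 16 hours at 37 °C in about 20 mM NaCl, counting salt from the protein stock, and expect only about a quarter of molecules edited at favorable sites. The inhibition is reversible, so cold saline usefully pauses editing while the fusion binds its target in tissue. Results vary between laboratories, and she should confirm her construct's limit with a salt series.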